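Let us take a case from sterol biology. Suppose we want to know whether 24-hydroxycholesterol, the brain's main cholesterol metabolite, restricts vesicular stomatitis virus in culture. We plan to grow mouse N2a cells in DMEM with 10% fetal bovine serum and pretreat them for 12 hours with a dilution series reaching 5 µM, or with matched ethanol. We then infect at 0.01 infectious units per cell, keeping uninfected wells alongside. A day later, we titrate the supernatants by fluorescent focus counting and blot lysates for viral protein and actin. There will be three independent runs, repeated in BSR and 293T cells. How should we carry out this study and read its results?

Starting at 0.01 infectious units per cell lets the virus go through several rounds in a day, so even a modest block in each round accumulates into a clear difference in yield. We might wonder whether the sterol could lower yield simply by killing cells. However, its toxicity generally becomes a concern at around ten micromolar and above, and we stop at 5 µM in serum that binds much of it. To explain a tenfold fall in titre, cell loss would have to be extensive, which would be obvious in our treated, uninfected wells and their actin signal.

We therefore run the study as planned, keeping ethanol equal across the series and counting foci at dilutions where they are well separated. We compare log titres with the vehicle control in each of the three runs and normalise viral protein to actin. A dose-dependent fall in both measures, with intact uninfected monolayers, means that 24-hydroxycholesterol restricts the virus in culture, and agreement in BSR and 293T cells extends that conclusion beyond neuronal cells.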